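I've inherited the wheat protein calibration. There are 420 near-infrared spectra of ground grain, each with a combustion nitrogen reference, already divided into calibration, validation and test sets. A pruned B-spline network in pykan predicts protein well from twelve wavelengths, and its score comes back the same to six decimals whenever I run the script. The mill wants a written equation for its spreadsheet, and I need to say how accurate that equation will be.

That steady score only covers the network. Conversion picks an elementary function for each edge and fits constants, which seems to magnify rounding differences. Identical reruns can give matching formulas or useless ones, so one conversion per seed won't do.

I'll run ten seeds, then repeat at least three, including the worst and my intended choice, six times each, in the same process and fresh ones, confirming that the network reproduces. Each time I'll pass all calibration spectra through just before converting, since pykan uses cached activations, then refit the constants jointly for 200 steps without the sparsity penalty. Every equation gets saved immediately.

On validation samples I'll log both accuracies, term count and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², with e the equation's predictions and n the network's. Below about 0.5 counts as failure. That cutoff has little evidence behind it and catches only disasters, so protein accuracy matters too.

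I'll choose before testing, then report coefficients, seed and test score, with medians, ranges and failures separately within and between seeds.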